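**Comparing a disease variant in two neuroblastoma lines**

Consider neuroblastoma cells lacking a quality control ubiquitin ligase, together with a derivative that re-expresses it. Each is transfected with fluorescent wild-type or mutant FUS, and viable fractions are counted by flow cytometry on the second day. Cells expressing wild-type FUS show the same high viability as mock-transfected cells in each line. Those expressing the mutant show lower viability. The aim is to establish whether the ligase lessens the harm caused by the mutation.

The standard calculation is appropriate for these data. Gate on fluorescent cells, determine the fraction that excludes the viability dye, and calculate for each line:

Relative viability = viable fraction with mutant / viable fraction with wild type

Obtain this ratio separately for each independent transfection, and compare the two lines with an estimate of uncertainty. A ratio reliably closer to one in the re-expressing line supports protection by the ligase.

Such ratios become misleading when the reference protein is itself selectively toxic. Cells that dispose of proteins poorly can be killed by an overexpressed normal protein, which lowers their denominator and makes them appear more resistant than they are. Results must then be expressed against each line's mock wells, which receive reagent without DNA.

In the present case, the mock wells have already settled the matter. Wild-type FUS causes no loss of viability in either of the lines being compared, so it is a sound reference. It also shares the mutant's DNA delivery, tag and gating. Report the mutant-to-wild-type ratio as the main result, with the raw viable fractions as supporting data.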